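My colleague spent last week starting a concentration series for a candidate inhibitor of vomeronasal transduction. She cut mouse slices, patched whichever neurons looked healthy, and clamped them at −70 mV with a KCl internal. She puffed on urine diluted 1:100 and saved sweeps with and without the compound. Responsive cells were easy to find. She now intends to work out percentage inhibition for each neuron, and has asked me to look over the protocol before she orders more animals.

I would change the stimulus before she records again. Urine makes responders easy to find, but the precision of each percentage depends on the current in that one cell. She can expect just a few picoamperes, so losing a fifth of it will look like baseline fluctuation. Clamping at −100 mV would still leave a small signal.

She should puff 10 nM E1050 (17β-estradiol 3,17-disulfate) for 5 s onto apical neurons, staying at −70 mV. A responder should give roughly 500 pA, some two hundred times more, leaving a change near 100 pA to measure. Most cells will ignore the steroid, so she needs to set aside screening time, perhaps helped by calcium imaging.

That amplitude rests on sparse data from mice lacking one or both copies of the type 3 InsP3 receptor gene. Her first sessions should therefore check its size and stability with repeated vehicle pulses in her own strain. She can then take block as 1 − I(drug)/I(control), using each neuron as its own reference, with matched DMSO and a washout to exclude rundown.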